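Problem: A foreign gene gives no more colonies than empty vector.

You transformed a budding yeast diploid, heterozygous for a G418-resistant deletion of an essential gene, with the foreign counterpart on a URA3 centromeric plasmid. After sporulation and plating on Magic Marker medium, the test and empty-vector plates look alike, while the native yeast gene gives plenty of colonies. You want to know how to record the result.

Remedy: Dissect tetrads before recording any negative. Plating can miss roughly a third of real rescue, and a working native control shows only that strong rescue is visible. Dissect at least twenty tetrads each for the construct and both controls on nonselective medium, then wait a week. Recurring survivors, even tiny or third spores, count as rescue if they resist G418, grow without uracil and fail on 5-FOA. A negative requires none, despite about fifteen plasmid-bearing wild-type spores and working controls. Evidence is thin and labs differ, so compare both assays yourself.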